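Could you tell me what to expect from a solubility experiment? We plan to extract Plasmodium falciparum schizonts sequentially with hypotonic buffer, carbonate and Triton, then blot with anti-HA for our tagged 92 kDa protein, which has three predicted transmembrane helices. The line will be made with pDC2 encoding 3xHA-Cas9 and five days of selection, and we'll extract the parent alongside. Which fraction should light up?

You'll be following one band height through several mixtures, using an antibody with more than one possible target. When two molecules give nearly the same reading, the behaviour of one gets attributed to the other. X-ray spectroscopists meet this with certain lanthanide complexes, whose intact and oxidized forms peak so close together that good samples seem ruined.

Your protein should resist carbonate and appear in the Triton extract or final pellet. But Cas9 material could appear at almost the same height, and I can't predict in which fraction. If it comes out early, you might describe a soluble pool that doesn't exist.

Tagged Cas9 can still be expressed after five days' selection, and anti-HA can detect it near 168 kDa and near 95 kDa, presumably as a fragment. Your parent will be blank either way. Fractionate a stage-matched line carrying the same Cas9 and no other HA protein, first checking that its lysate shows the 168 kDa band. Run long gels and keep the membranes whole. In each fraction, assign to your protein only bands missing from both controls. Where they overlap, repeat with a verified Cas9-free clone.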